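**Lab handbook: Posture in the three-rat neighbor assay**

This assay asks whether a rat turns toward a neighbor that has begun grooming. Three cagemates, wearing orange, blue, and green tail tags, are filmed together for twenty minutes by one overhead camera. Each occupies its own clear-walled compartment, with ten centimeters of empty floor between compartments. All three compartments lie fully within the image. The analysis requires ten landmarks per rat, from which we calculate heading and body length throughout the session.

Use the standard multi-animal DeepLabCut workflow. That workflow loses keypoints and confuses identities when bodies touch or overlap, and for tagged animals in such scenes, a single-animal project with separate parts for each individual can recover more. Here the compartments keep the bodies apart in every frame, so that change would offer little.

1. Create a project with `multianimal=True`, three individuals, and ten shared landmarks. Shared names let every rat supply training examples for the same nose or ear detector.
2. Define a skeleton joining the landmarks of one body. The links make a wrongly assembled rat easy to spot in review videos.
3. Extract frames from several sessions, covering grooming, rearing, and turning. The network needs to see the postures you intend to measure.
4. Label all three rats in each frame, ignoring reflections in the walls. An unlabeled rat teaches the network to treat rats as background.
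5. Set aside some sessions, then train on the rest. Neighboring frames look so alike that testing on the training videos would flatter the model.
6. Analyze the videos, stitch the tracks, and match each track to its compartment. Rats cannot change places, so position settles identity.
7. Hand-label frames from the reserved sessions and divide correct predictions by all hand-labeled points. A correct point has the right rat and landmark and falls within a distance tolerance chosen beforehand. This denominator makes missing points count against the model.
8. Flag sudden jumps and implausible body lengths. If one posture keeps failing, label more examples of it and retrain, because errors on an isolated rat usually come from landmark detection.
9. Export the coordinates and calculate heading and body length, keeping gaps marked so that they are not mistaken for stillness.

Reconsider the project type if the assay is ever changed to let the rats share a compartment.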